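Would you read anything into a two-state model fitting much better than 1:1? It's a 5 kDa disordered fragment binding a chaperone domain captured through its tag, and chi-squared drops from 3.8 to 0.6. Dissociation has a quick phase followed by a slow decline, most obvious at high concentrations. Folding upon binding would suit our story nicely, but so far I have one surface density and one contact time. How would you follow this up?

Not much yet. The extra parameters improve almost any biphasic fit, and a heterogeneous ligand model may do just as well. Folding upon binding is also often too fast for SPR to resolve, so it can look perfectly 1:1.

Since the effect grows with concentration, I'd first suspect a weaker class of sites or nonspecific binding, then oligomers of the fragment, then rebinding. In a simple two-state mechanism at equilibrium, the proportions of fast and slow dissociation shouldn't depend on concentration.

The most useful next experiment is to vary contact time. Inject one near-saturating concentration for 30, 120 and 600 seconds, with fresh capture and matched blanks to correct for ligand loss, then normalise the curves at the end of injection. If the slow fraction keeps growing after the response has plateaued, the complex may be maturing. Identical dissociation argues against a transition on that timescale. Accumulating oligomers can mimic maturation, so use fragment fresh from the SEC monomer peak and compare it with your current stock.

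In the same session, try two or three densities, aiming for Rmax values of about 10 to 50 RU, and compare 30 with 90 µL/min. A tail that shrinks at low density or high flow suggests rebinding or avidity, so work at the lowest usable density. Inject over the empty capture surface too, and if the fragment sticks, try 300 mM salt or another capture chemistry. Responses above the theoretical 1:1 Rmax point to extra sites or oligomers.

If two-state survives, fit all concentrations and contact times globally, and check that the overall KD agrees with ITC or fluorescence anisotropy. Calling the second step folding still needs structural evidence, ideally NMR of labelled fragment, or CD if you expect a helix. Until then, report biphasic binding with an apparent steady-state KD, provided the injections plateau.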